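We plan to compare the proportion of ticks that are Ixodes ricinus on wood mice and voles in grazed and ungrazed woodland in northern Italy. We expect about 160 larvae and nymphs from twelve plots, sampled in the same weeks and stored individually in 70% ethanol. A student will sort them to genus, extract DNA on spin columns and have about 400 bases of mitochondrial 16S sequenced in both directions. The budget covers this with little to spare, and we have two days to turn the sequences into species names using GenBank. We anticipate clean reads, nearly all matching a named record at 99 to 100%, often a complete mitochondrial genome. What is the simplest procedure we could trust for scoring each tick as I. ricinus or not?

The tempting procedure is to give each tick the name of its top GenBank hit, so let's consider where that could fail. Clean reads in both directions largely dispose of sequencing error. Our fragment should also separate I. ricinus from the other likely Ixodes on these rodents, I. trianguliceps and I. acuminatus. Missing references should matter little if nearly everything matches at 99 to 100%.

However, a close match establishes the sequence's identity without validating its name. Depositors supply those names, immature ticks are easily confused, and a complete mitochondrial genome can come from a misidentified specimen. One wrong label on a common haplotype could misclassify dozens of our ticks. If that haplotype favours voles or ungrazed plots, it could distort the very comparison we want, however clean the reads.

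We might also get hits labelled I. inopinatus. Mitochondrial 16S cannot reliably separate that species from I. ricinus, and we have little money for nuclear markers. In northern Italian woodland, those ticks are more plausibly I. ricinus, so excluding them risks creating false negatives.

Neither problem requires examining 160 searches individually. We should collapse the trimmed consensus reads into unique haplotypes, search each once, and build one neighbour-joining tree containing them, their best hits and several references for each plausible species. We then score membership of the well-supported I. ricinus cluster as positive, other species' clusters as negative, and anything unplaced as unresolved.

Our two precautions are to anchor each cluster's name with morphologically identified adults from independent submitters, overriding any lone conflicting record, and to state that our I. ricinus category includes inopinatus-like haplotypes.

This should fit within two days at no extra cost. We can expect a few clearly separated groups and be confident of nearly every assignment at that level, although we cannot know beforehand whether any top-hit names will need correcting.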